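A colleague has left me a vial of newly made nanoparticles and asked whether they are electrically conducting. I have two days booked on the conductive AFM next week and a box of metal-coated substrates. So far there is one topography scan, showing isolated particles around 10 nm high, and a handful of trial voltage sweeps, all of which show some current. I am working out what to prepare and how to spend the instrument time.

My first instinct is that 10 nm is too far for tunnelling, so the trial sweeps already answer the question. That reasoning is unsafe. An insulator can appear to conduct at heights approaching 20 nm because current leaks between tip and substrate, and more sweeps might only reproduce the artefact. Not every lab sees this, and on some instruments a few nanometres of material block the current. Most of my booking should therefore go on learning how ours behaves.

Beforehand, I need three specimens on identical substrates: the unknown, vaterite as a known insulator, and gold as a known conductor. The references must cover every height I intend to probe. I'll also try making a thick, continuous deposit of the unknown as a fallback. All of them spend the night under vacuum.

On day one, with the chamber dry and the tip type and settings fixed, I'll establish the top of the measurable range from about 100 bare-metal sweeps. Next come the references, found by non-contact imaging, with the tip raised for each move. For every curve I'll subtract the substrate's z from the tip's contact z, because diameter could exaggerate the separation. Graphing the slope dI/dV near zero bias against that height should reveal where vaterite fades to noise while gold holds up. That is my threshold. Vaterite that never fades would send me hunting for moisture or contamination.

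On day two, I'll treat the unknown identically and interpret only points above the threshold. If the single particles all sit beneath it, their verdict is "current detected, leakage not excluded", which leaves conduction and insulation both open. I'll then turn to the thick deposit, checking its topography first, since loosely stacked particles could give a false negative. Current through it would be indirect support for single-particle conduction. Either way, my colleague gets a qualitative answer, with no conductivity value or carrier assignment.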